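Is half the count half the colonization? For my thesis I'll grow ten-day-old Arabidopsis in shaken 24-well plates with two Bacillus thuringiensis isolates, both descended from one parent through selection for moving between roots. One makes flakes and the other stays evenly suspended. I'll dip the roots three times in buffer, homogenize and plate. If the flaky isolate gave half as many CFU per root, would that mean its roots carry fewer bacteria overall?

**Best answer:** Not necessarily. Lifting and dipping can remove most of an aggregating isolate's biofilm, so you would probably be underrating it.

Image both isolates before lifting and after identical, gentle rinses in fresh medium. Save the rinse, including dropped flakes. Disperse and plate roots and rinse, checking dispersal microscopically. Plate the culture liquid to estimate carried-over free cells, and subtract those from the rinse count. If the flaky isolate loses a much larger share and restoring it changes the order, try ranking on root plus corrected rinse counts first.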